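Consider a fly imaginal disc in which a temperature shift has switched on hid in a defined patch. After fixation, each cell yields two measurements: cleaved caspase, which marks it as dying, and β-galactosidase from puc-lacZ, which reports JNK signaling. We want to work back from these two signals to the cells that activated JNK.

A quick reading would count every unlabeled cell as unresponsive. Yet visible reporter equals the amount made minus the amount lost. Accumulation takes hours, so immediately after a 6 h pulse there is little induction. Advanced apoptosis depletes the reporter, so after a 16 h pulse plus recovery, mainly survivors are labeled. It follows that you must fix after accumulation but before depletion. Start with 6 h at 30 °C and 6 h at 18 °C to reveal both populations. The window is only roughly known, so check neighboring times.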